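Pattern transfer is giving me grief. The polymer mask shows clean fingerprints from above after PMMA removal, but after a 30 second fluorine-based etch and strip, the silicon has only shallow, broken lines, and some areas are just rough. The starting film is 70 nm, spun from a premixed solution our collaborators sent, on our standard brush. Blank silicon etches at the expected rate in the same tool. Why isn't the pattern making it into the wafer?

My best bet is that the openings you see from above don't reach the silicon. Fingerprints can come from standing lamellae, but also from cylinders lying flat, and a 70 nm film could hold two or so layers of those. Buried polystyrene then blocks the etch, leaving broken lines and roughness. Ask your collaborators for the block ratio, molecular weight and any additives. A large fraction of very short homopolymer (around 1 kg/mol) can lay cylinders flat on a brush that stands the pure diblock's upright, probably because short chains gather at the substrate. Even if their mix is lamellar, your brush may not be neutral for it, so the lamellae could stand at the top and lie flat underneath.

The quickest check is to cleave one piece after PMMA removal and another after etching but before stripping, then compare the edges by SEM. If you see stacked cylinders, switch to a lamellar polymer, or thin to a single layer and use alumina infiltration to make the mask. If you see lamellae that stop partway down, thin to about one period, often 30 to 40 nm, and screen brushes or borrow the one your collaborators use.

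If the trenches go nearly to the bottom, the next suspect is a missing breakthrough step. The brush and any residual PMMA still cover the silicon, and your blank wafer has neither. Try 5, 10 and 15 seconds of low-power, directional oxygen RIE, keeping the shortest that clears the floor, since it also eats polystyrene. Native oxide can stall a low-bias SF6 etch too, so follow with a few seconds of CF4 or CHF3.

If the mask starts open but is gone or collapsed after etching, the problem is selectivity or undercut. Measure the etch rate of plain polystyrene, cool the stage, and add C4F8 for sidewall protection. Hold off on simply etching longer until you know the mask survives.

For deeper features, the fallback is to infiltrate the PMMA with alumina instead of removing it, then etch away the polystyrene. That gives a much tougher mask, though it reverses the pattern tone.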